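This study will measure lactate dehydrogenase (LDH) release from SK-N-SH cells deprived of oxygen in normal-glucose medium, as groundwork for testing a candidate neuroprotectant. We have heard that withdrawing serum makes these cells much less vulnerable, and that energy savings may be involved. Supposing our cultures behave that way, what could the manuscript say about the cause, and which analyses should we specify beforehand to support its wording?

The manuscript may say that serum withdrawal probably protects by reducing the ATP that resting cells spend on protein synthesis. It can state firmly that, in serum-fed SK-N-SH cells, ongoing protein synthesis promotes hypoxic injury, and that blocking translation preserves ATP and protects. Serum withdrawal changes many things at once, however, so resembling a translation inhibitor does not prove that it acts by the same route.

1. We will first establish the effect in our cultures, since laboratories report differing outcomes. Cells plated at one density will receive 10% fetal calf serum or none, under normoxia or in deoxygenated medium under 95% N2/5% CO2.
2. LDH will be measured at 24, 48 and 72 hours. Serum carries LDH and influences cell number, so every condition will have its own cell-free blank and lysis maximum. Percent release will be 100 × (reading − blank)/(lysis maximum − blank).
3. The primary outcome will be hypoxic minus normoxic release within each medium. We expect injury from 48 hours with serum and little through 72 hours without it. An absence of injury in both will prompt checks of oxygen leakage, duration and growth state.
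4. Serum-fed cells given 5 µg/mL cycloheximide will serve as the positive control, and should remain at normoxic release for 72 hours. Other treatments that slow translation may give partial protection that wanes after 48 hours, so time points will be reported separately.
5. If the candidate protects, we will measure protein synthesis before attributing its action to a particular target.

If serum-free cultures show clear injury that equals or exceeds that in serum, we will report this and may test the candidate without serum. If serum-fed cultures show more, we will report protection by withdrawal as a finding, describe ATP savings as its probable explanation, and test the candidate in full serum.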